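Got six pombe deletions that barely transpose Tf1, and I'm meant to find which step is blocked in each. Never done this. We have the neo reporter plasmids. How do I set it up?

Work through the life cycle and find the first step that fails. Transform each deletion and the parent with wild-type, integrase frameshift and protease frameshift Tf1-neoAI (recombination assays need the intron), keeping four transformants each on thiamine. For kanMX deletions, already G418 resistant, use natAI and nourseothricin.

- Confirm the defect by inducing without thiamine for four days at 32°C, then replica plating to 5-FOA, followed by 5-FOA plus 500 µg/ml G418.
- Immunoblot for Gag and integrase to check expression and processing.
- Measure cDNA by Southern blot, using a digest that separates it from plasmid.
- Test nuclear delivery through recombination by plating induced cells directly on G418, counting recombinants per viable cell. Compare the integrase frameshift across hosts, with the protease frameshift as background. Judge deletions carrying intact Tf1 against a stable, catalytically dead integrase in the parent, since the protein itself raises recombination.

If only transposition fails, suspect integration. Normal cDNA with low recombination suggests an import or recombination defect, which Gag localisation helps distinguish.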